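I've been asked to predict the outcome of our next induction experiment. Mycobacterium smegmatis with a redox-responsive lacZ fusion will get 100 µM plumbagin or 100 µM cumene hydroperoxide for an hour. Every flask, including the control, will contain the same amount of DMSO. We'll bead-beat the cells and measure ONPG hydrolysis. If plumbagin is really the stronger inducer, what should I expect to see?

The obvious objection is a solvent effect, but the DMSO is matched throughout.

What bothers me is that the molecule generating our signal must sit through the exposure. If a treatment disables its own indicator, a large response can register as nothing. I remember that senescent cells given the lysosome inhibitor bafilomycin can stop taking the usual stain while otherwise looking senescent, probably because the staining enzyme no longer works.

For us, the indicator is LacZ and the hidden response would be transcription. I therefore expect both fold changes to read low. Plumbagin might even come second, and we would discard a correct hypothesis. I can't calculate the gap, especially as enzyme left over from before treatment also flattens short inductions.

My answer will be that oxidants can reduce β-galactosidase activity itself, probably through damage, and needn't do so equally. Neither our DMSO flask nor survival counts nor a promoterless strain would show it. I'll take RNA from the same flasks, in three independent experiments, and let quantitative RT-PCR decide the order. I'll also give each agent an hour with extract from untreated cells, and with a constitutive fusion whose activity I can compare against its mRNA. Only doses that pass both will have their enzyme numbers believed.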